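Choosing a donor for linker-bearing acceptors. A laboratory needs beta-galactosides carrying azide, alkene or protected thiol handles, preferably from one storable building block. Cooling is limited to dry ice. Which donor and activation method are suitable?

Use perbenzoylated galactosyl trichloroacetimidate, activated with catalytic TMSOTf. The 2-benzoate directs beta selectivity with less orthoester formation and acyl transfer than an acetate, and the mild acid activation tolerates azides, alkenes and thioacetates. Thioglycosides store better, but their usual promoters can attack alkenes and sulfur handles. If you prefer one, a thioacetate can often be spared by letting the donor consume the promoter first (1.0 equivalent of p-toluenesulfenyl chloride and 3 of AgOTf at −78 °C) and only then adding the acceptor, though each pair needs a small trial.

Make the imidate by perbenzoylating galactose, freeing the anomeric position (HBr in acetic acid, then silver carbonate in wet acetone), and treating the hemiacetal with 5 to 10 equivalents of trichloroacetonitrile and 0.1 to 0.2 of DBU in dichloromethane. Purify it quickly on silica with 1% triethylamine, and remove the amine thoroughly. It generally keeps for months in dry portions at −20 °C. Hold the main reserve as the hemiacetal, which is more stable and only one step away.

For coupling, coevaporate the acceptor and 1.2 equivalents of donor with toluene, unless the linker is volatile. Stir at 0.05 to 0.1 M in dry dichloromethane with activated 4 Å sieves for 30 minutes. Add 0.1 equivalent of TMSOTf at −20 °C, let it warm toward 0 °C over about an hour, and quench with triethylamine. The beta product shows an H-1 coupling near 8 Hz. If orthoester appears, allow longer at 0 °C or above with a little more acid. If the donor rearranges to the trichloroacetamide, add it slowly to the acceptor and catalyst.

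The N-phenyl trifluoroacetimidate is better if shelf life or rearrangement becomes a problem, although its reagent costs more. For simple, cheap linkers, commercial beta-galactose pentaacetate with 2 to 3 equivalents of boron trifluoride etherate, from 0 °C to room temperature, is a useful shortcut with more modest yields.

Plan the deprotection too. Methoxide in methanol preserves azides and alkenes but cleaves thioacetates, so work under nitrogen and reduce any disulfide with TCEP. Avoid hydrogenolysis with all three handles, and avoid very short azido alcohols where a six-carbon linker would do, since it is safer to handle.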